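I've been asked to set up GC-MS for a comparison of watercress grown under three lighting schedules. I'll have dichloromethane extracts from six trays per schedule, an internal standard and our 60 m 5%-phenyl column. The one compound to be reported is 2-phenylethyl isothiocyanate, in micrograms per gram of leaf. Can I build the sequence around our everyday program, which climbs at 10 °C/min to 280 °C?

An isothiocyanate on a long, hot column makes me think of sulforaphane. Oven heat turns that compound into 3-butenyl isothiocyanate during the separation, shrinking its peak and putting a broad hump ahead of it, even when the inlet is cool. If I had to quantify it, I'd stop the oven at 150 °C until it came off and inject at 225 °C with a 20:1 split.

My only analyte, though, is 2-phenylethyl isothiocyanate. It has no sulfoxide group, which is what sulforaphane loses in that reaction, and it tolerates an ordinary ramp. An hour's hold on every injection would protect nothing that I'm reporting.

What this job needs is routine quantitative care. I'll confirm the retention time and spectrum with an authentic standard, prepare calibrants spanning the extracts, and add the same amount of internal standard throughout. I'll also shuffle the lighting groups across the sequence and include blanks and a recurring check standard. The everyday ramp to 280 °C stays, and I'll book the instrument on that basis.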